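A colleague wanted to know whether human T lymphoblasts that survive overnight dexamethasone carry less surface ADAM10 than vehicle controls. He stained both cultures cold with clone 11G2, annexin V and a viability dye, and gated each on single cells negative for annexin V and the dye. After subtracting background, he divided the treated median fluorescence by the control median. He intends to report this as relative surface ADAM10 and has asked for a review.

The analysis is appropriate. Clone 11G2 becomes misleading when one population displays phosphatidylserine, as apoptotic cells do, because that lipid appears to draw the binding site too near the membrane for the antibody to reach. Although dexamethasone can kill lymphoblasts, both of his gates contain only annexin V-negative cells, so that difference does not enter his comparison. He needs no second antibody or biochemical measurement on this account. He should calculate the ratio for each independent culture, summarize the spread, and report it as planned for the surviving cells.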